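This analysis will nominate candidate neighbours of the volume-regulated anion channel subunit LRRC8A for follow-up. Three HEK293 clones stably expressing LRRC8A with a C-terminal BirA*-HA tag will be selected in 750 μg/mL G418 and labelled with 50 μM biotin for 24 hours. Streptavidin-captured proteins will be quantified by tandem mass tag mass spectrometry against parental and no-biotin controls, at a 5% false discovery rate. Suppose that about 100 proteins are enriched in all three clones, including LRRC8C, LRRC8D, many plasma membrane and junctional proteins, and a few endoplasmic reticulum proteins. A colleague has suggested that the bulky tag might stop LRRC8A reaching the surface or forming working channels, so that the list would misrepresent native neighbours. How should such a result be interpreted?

I'd start by asking what a trapped fusion would label. BirA* adds roughly 35 kDa, so the concern is reasonable, but retention severe enough to spoil the list should make endoplasmic reticulum proteins dominate. Instead I see many surface and junctional proteins, and only the few reticulum proteins expected from synthesis during 24 hours of labelling. LRRC8C and LRRC8D also suggest assembly with native partners.

That doesn't prove conduction, but LRRC8A generally tolerates C-terminal fluorescent protein tags, and a gating defect would have to alter location or associations substantially to change this list. I see no sign of that.

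I also wonder about bystanders, since parental and no-biotin controls don't remove proteins that any membrane-anchored ligase would label. Some hits are probably of that kind, which affects their priority but is acceptable when nominating neighbours.

I would interpret the roughly 100 proteins as credible candidate neighbours of LRRC8A that assembles with other subunits and reaches the plasma membrane. The result argues against the colleague's trafficking concern, and I would proceed to follow-up without yet claiming direct binding or a role in channel function.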